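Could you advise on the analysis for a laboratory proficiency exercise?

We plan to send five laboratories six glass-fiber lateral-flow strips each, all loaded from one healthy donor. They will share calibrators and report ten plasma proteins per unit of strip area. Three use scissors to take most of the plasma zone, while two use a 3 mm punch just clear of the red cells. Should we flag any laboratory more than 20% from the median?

Not with that design, because your participants will be measuring different portions of the same item. When the portion changes along with the group, its peculiarities get attributed to the group.

Ancient dental plaque offers a warning. Older samples more often contain a close relative of a certain gum bacterium, and when both go under one name, the changing mixture looks like evolution.

Your shared name is "plasma". The first 5 mm past the red cells can yield nearly twice as much protein per area as the rest, even without visible hemolysis. The reason is unknown. Your scissors users will set the median, and the two punching laboratories are likely to fail despite measuring correctly.

Map your strip lot first, then give everyone the same cutting instruction. Unless the map says otherwise, they should discard the first 5 mm beyond the red edge and extract the whole piece from 5 to 20 mm. Have them normalize their six strips to total protein, multiplying each response by their mean total over that strip's total. Collect raw values as well, and apply your threshold only to results from that common window.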